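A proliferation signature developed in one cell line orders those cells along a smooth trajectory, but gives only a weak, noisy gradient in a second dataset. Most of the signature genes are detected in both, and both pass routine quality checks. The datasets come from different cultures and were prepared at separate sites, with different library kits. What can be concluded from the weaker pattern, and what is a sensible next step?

You can conclude only that the signature transfers poorly to this dataset. It doesn't show that the cells proliferate less or that the signature is specific to one line, because culture, site and kit all changed together. Some weakening is also expected whenever a signature leaves the data it was developed on.

I'd first score both datasets with an independent, standard S and G2/M gene set, then use that to separate three possibilities:

1. If the standard genes show clear structure in both, your signature is probably too tailored to the original data. Keep the genes that covary in both and validate on a third dataset.
2. If both gene sets are noisy in the second, compare counts per cell and per-gene detection rates, since routine checks can pass sparse data. Downsample the first dataset to match. If its trajectory dissolves, lower sensitivity could explain the difference, and deeper sequencing may help. If it holds, both sets may suit these cells poorly, since even standard markers can depend on cell type or species.
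3. If depth is comparable but cycle genes are uniformly low or high, the second culture may have little variation to order. Check confluence and time since feeding, and resample during exponential growth.

If the answer matters and remains unclear, grow both cultures at one site and prepare them with one kit, ideally in triplicate. Add EdU and DNA staining on matched aliquots to measure proliferation independently of RNA. If you need ordering within S phase, derive markers for the second culture by sequencing DNA and RNA from the same cells and fitting expression against the fraction of the genome replicated.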